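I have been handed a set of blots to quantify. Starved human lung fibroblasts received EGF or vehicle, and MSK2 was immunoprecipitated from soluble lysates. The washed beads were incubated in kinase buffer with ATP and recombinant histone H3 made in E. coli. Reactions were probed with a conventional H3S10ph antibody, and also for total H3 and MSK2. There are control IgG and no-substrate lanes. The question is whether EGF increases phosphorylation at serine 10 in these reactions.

An H3S10ph band reports only the tails that the antibody can bind, and many clones cannot bind beside dimethylated lysine 9. That matters for histones taken from starved fibroblasts, where the detectable EGF response lies on K9me2 tails. For those I would use a peptide-validated H3K9me2S10ph antibody next to the conventional one, checking both because laboratories disagree on the pattern.

My substrate, though, was made in bacteria and has no lysine 9 methylation. The reaction supplies no methyl donor either. The fibroblasts contribute the kinase, while the tails being measured have nothing to mask the epitope. The conventional antibody is the right probe.

I will confirm that the bands are in the linear range, that the IgG lanes show little phosphorylation, and that the no-substrate lanes show no carried-over histone. Then I will subtract background, divide S10ph by total H3, and adjust for MSK2 recovery. Dividing by the vehicle mean gives the fold change, which I can report as kinase activity toward serine 10 without ordering anything new.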